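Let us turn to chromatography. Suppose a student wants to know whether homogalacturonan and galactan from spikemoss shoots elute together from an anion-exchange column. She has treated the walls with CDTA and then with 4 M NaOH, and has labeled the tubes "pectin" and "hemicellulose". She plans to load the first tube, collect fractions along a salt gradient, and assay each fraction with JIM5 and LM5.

Each peak in such a trace arises in three stages: a solvent frees a polymer, the column separates it, and an antibody binds it. No column can recover something that is sitting in another tube. In spikemosses, most of the extractable pectin signal is in the tube she labeled "hemicellulose", because those epitopes need alkali for effective release.

So she should neutralize and desalt the NaOH extract, load it, and assay its fractions with both antibodies. You may object that alkali removes the methyl esters JIM5 prefers. It does, yet JIM5 can still detect homogalacturonan after 4 M NaOH. Experience varies among laboratories, so she should also use LM19, which recognizes unesterified stretches.

Our knowledge comes mostly from one species, and she can check hers beforehand. She spots both extracts at equal starting wall mass, stays below saturation, and divides the NaOH signal by the two signals added together. She skips the CDTA run only if that extract reliably contributes next to nothing. Remember, too, that her alkali trace cannot tell her how esterified the native pectin was.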